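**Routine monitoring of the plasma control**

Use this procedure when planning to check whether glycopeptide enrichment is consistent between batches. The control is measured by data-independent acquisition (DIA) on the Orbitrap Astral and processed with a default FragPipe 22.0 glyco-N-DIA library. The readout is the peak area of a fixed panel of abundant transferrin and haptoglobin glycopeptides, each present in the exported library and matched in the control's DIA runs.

1. Note the scope of the job. Discovery work calls for direct Byonic searching of narrow-window DIA, because default library building loses nearly half of plasma glycopeptide identifications. This panel survives export and is matched, so it is unaffected.
2. Process the control with the existing library, because it measures abundant matched glycopeptides reproducibly.
3. Review peak boundaries, because inconsistent integration can mimic a change in recovery.
4. Compare the panel's areas with the laboratory's acceptance limits, which define normal variation, and release batches that pass.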